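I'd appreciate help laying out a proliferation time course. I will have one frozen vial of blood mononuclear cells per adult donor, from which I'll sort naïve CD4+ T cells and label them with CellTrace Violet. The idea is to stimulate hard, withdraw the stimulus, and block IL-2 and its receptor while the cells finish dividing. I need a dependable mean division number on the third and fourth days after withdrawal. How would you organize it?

The most useful change is to add some IL-2 at the moment you add the blockers. Blockade alone costs survival, and a single vial may leave you too few cells on the days you care about. In strongly activated human naïve CD4+ cells, the combination below retains more cells without detectably lengthening division.

1. Give the labeled cells 42 hours with anti-CD3/CD28 beads at a 1:1 ratio in 100 U/mL IL-2.
2. Take off the beads and wash the cells twice.
3. Resuspend the main portion with 31.6 U/mL recombinant human IL-2, 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. Use this antibody pair, and keep the basiliximab in, since you cannot assume that division stays unchanged without CD25 blockade.
4. For each donor, also plate cells with just the antibodies and with just medium. The former tell you what the supplement changes. The latter give division estimates that include any effect of the cells' own IL-2.
5. Sample all three conditions every day for four days, with a viability stain and counting beads.
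6. Convert the absolute live count in each violet peak to a cohort number, C_i, by dividing by 2^i, with i = 0 for undivided cells. Follow survival as ΣC_i, and calculate mean division number as Σ(i × C_i)/ΣC_i.
7. Overlay the supplemented and antibody-only curves. You should see the cohort totals separate late, in favor of IL-2, while the division curves stay together. If the supplemented cells divide more, begin by testing a reduced dose.

It may seem odd that IL-2 helps in a well designed to block it. Survival may simply need less signal than division, or signaling through the receptor's beta and gamma chains may favor survival. You can use the recipe without settling that, so make the supplemented wells your main series for days three and four.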